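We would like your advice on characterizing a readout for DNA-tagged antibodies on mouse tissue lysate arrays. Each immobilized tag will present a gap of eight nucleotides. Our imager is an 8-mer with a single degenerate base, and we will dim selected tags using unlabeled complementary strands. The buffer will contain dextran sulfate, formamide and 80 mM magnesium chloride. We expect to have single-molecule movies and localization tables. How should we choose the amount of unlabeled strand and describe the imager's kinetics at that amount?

A localization count reflects how often the imager binds multiplied by how long it stays. Dimming therefore does not show that your unlabeled strand simply keeps the imager out of empty gaps. In eight-base gaps under crowded, high-magnesium conditions, a matched competitor can also make measured dwells markedly shorter, with no toehold built in. A blocking-only description would then overstate them. This rests on limited evidence, and not all labs get the same result, so check it on your arrays.

First, run two titrations in your actual buffer, one with the matched strand and one with a strand carrying a single mismatch. Include zero and any concentration you expect to use. Expect suppression to build gradually with the matched strand and to be much weaker with the mismatch.

Second, fit the dwell distribution at each point. Use two exponentials where one is inadequate, and plot τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) against concentration. Here τ₁ and τ₂ are the component times, and a₁ and a₂ are their shares of events. This plot matters most, because it decides which description is valid.

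Third, obtain event frequency separately from the localization total. Take some movies at shorter exposure to see whether brief visits are escaping detection. Finish with imager alone to check that the dimming was not a loss of tags.

Fourth, select the concentration that best separates matched from mismatched strands. For 8-mers, use 100–200 nM imager and three times as much competitor, retuning if you later lengthen the imager or add degeneracy. The match gives the fewest localizations, a readout you can use without knowing the mechanism.

If binding falls while dwells stay constant, describe that range with a blocking model. If dwells fall too, report those measured at your chosen concentration as apparent dwell times for that condition.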